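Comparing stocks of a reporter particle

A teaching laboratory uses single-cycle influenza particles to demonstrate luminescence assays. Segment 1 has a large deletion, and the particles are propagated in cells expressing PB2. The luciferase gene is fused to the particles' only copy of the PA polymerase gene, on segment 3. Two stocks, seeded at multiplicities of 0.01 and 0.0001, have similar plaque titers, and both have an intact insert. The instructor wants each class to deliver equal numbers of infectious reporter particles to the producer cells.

Plaque titers can overstate the content of a segment when producer cells supply its protein. That segment becomes dispensable, and particles lacking it can probably accumulate after very sparse seeding. Here, however, the reporter travels with PA, which the cells do not supply. A particle missing segment 3 cannot form a plaque, and any loss of segment 1 leaves the reporter in place.

The instructor can therefore match the stocks in the usual way. Average replicate plaque counts, then divide the desired number of plaque-forming units by each stock's titer to obtain the volume.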